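A light-inducible RNA editor is meant to rewrite a transcript only on illumination. Light, however, governs just the enzyme's delivery to its target. The enzyme itself is always active, and when overproduced it edits in the dark.

A plasmid for vitamin B12 uptake ought likewise to be silent in bacteria without the polymerase for its promoter. Yet it can improve the activity of a B12-dependent enzyme, possibly because stray transcription adds up over many copies. Both systems are off by design, yet can have an appreciable effect in practice.

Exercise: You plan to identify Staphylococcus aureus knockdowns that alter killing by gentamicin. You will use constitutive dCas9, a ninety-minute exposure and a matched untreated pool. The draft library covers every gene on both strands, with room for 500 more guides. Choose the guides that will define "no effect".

Solution: Template-strand guides look like free controls, but, like the unlit editor and perhaps the orphaned promoter, they retain some activity. What enlarges it here is dosage sensitivity rather than abundance. Slight repression of ribosomal genes tends to protect this organism from killing, probably by slowing metabolism or favouring persistence. A null containing those guides would drift upward and obscure real protection.

Fill the spare places with non-targeting guides, and build the null from them. Keep template-strand guides as a separate set of partial loss-of-function alleles, using them for essential genes whose strong guides disappear before treatment. From log2(stressed/untreated), calculate Z = (gene mean − null mean)/null standard deviation, then inspect ribosomal genes as a group.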